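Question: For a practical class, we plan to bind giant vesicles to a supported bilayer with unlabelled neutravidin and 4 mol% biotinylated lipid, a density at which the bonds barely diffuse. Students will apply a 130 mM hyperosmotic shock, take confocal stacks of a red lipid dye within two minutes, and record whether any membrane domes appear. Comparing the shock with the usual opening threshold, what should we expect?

Best answer: You are loading a layer whose stillness is known only at rest, and resting behaviour can conceal what force will bring out. Indeed, blisters stretch these apparently fixed bonds and push them aside intact, with a drive far beyond that of diffusion. Anyone predicting uniform linker fluorescence would be surprised by dark holes.

That mistake needs a prediction about where the bonds end up, however. Your students will see only lipid and score only whether it lifts. The bonds may well slide, but a dome gets the same tick whether they slid or snapped.

Go ahead with the usual comparison. Biotin-neutravidin contacts blister at 100–150 mM, so expect domes at 130 mM, mostly small and near the edge at your density. The lipid stacks are all you need.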